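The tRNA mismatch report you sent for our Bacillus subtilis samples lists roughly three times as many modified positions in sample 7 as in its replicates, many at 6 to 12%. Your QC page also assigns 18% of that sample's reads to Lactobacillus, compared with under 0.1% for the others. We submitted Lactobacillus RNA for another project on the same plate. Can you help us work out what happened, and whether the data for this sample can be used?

Sample 7 was most likely contaminated with Lactobacillus material, and you shouldn't use its current modification calls. The two organisms have similar tRNAs, so Lactobacillus reads can align to the Bacillus reference, where their sequence differences look like modifications. An 18% admixture could readily produce mismatches of 6 to 12%, depending on each tRNA's abundance.

Your other RNA on the plate is the obvious source, although these figures don't show whether the transfer happened during plate loading or in our processing. Carryover between wells is likeliest, especially if the samples were neighbors. Index contamination or misassignment is less likely given the clean replicates, but we should check whether sample 7 shares an index with a Lactobacillus library.

The quickest confirmation is to remap all the replicates against a combined Bacillus and Lactobacillus reference. The extra mismatches should match the Lactobacillus bases, occur together on the same reads, and largely disappear on remapping. To locate the transfer, test your retained RNA and any remainder in the submitted well by Lactobacillus-specific RT-qPCR. A strongly positive stock places it before plating, a positive well alone points to plate loading or handling, and two clean results point to library preparation or sequencing.

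The data may be partly recoverable. Keep reads that match Bacillus better, exclude tRNAs that cannot be distinguished between the species, and treat all replicates identically. If sample 7 then agrees with the others, it can serve as supporting evidence, with the filtering disclosed. Shared tRNA sequences will remain unreliable because their signals mix both organisms' modifications.

For quantitative comparisons, use the clean replicates, and remake sample 7 from verified RNA or a fresh extraction if dropping it leaves fewer than three. Please send us your plate map and the Lactobacillus strain name so we can check the layout and reference. That project's samples should also be screened for Bacillus reads, in case the transfer went both ways.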